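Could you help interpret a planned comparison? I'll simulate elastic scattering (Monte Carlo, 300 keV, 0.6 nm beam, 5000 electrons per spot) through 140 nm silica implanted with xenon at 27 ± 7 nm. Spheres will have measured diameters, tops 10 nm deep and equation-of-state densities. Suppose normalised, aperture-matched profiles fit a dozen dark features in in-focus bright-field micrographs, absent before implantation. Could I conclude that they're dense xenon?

Monte Carlo transport treats scattering as independent events and adds intensities. It suits amorphous materials, where contrast comes from electrons scattered outside the aperture, and fails when Bragg diffraction, channelling or phase contrast dominates. Silica glass meets that requirement, as does fluid xenon, and working in focus suppresses Fresnel contrast for features several nanometres wide. The smallest precipitates could be solid and diffract, but that would disturb their fitted density while leaving them dense xenon.

The next question is whether something else created by implantation could look the same. Voids or dilute gas bubbles remove scattering material and would appear bright. Irradiated silica densifies by only a few percent. Xenon at roughly 2.5–3 g/cm³, by comparison, scatters at least about twice as strongly per unit length as the silica it replaces, giving a rough contrast of 5–10% for a 10 nm sphere. Damage in the glass falls far short of that, and 5000 electrons per spot gives noise of around 1–2%, adequate for a profile spanning many spots.

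The assumed depth and density also deserve a look. Tops at 10 nm put smaller spheres shallower than the implant peak, but at 300 keV the fraction scattered outside the aperture depends mainly on the material traversed, so a shift of 10–20 nm matters little. The densities are inputs, yet the comparison is not circular: with diameters fixed and intensities normalised to the surrounding silica, the depth of each dip is a prediction that could fail.

Fits to both depth and width across a dozen features would therefore justify concluding that they are xenon at liquid-like or solid-like density. They would not fix the precise pressure or distinguish fluid from solid, since density varies only slowly with pressure in this range.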